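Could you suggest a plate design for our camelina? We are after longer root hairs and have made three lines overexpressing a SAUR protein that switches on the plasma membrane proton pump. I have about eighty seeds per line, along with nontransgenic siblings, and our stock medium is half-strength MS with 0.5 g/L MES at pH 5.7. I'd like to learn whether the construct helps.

Split each seed lot, siblings included, between your stock medium and a version containing 10 mM MES (1.95 g/L anhydrous), also at pH 5.7. Hard-pumping roots can overwhelm the stock buffer, and the resulting acidity can stunt their hairs, making a construct that promotes growth look inhibitory.

Image everything at one age and test the genotype-by-buffer interaction on seedling means. A shortfall confined to stock plates suggests acidification. The evidence comes from Arabidopsis, so confirm that your control camelina grows normally at 10 mM and that the medium's pH holds.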